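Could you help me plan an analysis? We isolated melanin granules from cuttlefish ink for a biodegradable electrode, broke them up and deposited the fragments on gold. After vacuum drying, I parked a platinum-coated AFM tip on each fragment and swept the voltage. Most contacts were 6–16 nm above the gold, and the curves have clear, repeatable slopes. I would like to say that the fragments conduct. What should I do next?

First find out what an insulator does at those heights. Although tunnelling fades within a nanometre or two, tip–substrate leakage can imitate conduction up to about 20 nm, even in dry samples with repeatable curves. Labs report mixed results, and some see little current beyond a few nanometres, so measure your own limit.

1. Deposit vaterite and gold reference particles spanning your sample's heights on the same substrate. Vacuum-dry everything overnight, then measure in a dry atmosphere with matching tip type and settings.
2. Take about 100 sweeps on bare gold to establish the highest measurable conductance.
3. Locate particles in non-contact mode, lifting between points. For each sweep, record h = z(tip in contact) − z(substrate).
4. Fit G = dI/dV near zero bias and plot G against h for all three materials.
5. Interpret melanin only above the height where vaterite falls to noise while gold stays high.

If no fragments clear that height, report current indistinguishable from leakage and try thicker, continuous melanin. Conduction there would support, but not prove, conduction in the fragments.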